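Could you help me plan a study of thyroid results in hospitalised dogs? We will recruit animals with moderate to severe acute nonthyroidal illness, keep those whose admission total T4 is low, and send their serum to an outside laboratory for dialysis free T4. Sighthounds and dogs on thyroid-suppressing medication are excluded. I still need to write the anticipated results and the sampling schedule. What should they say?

First, ask that laboratory how often free T4 is normal in sick euthyroid dogs with low total T4. A rate for all sick dogs will be too optimistic, because animals with normal total T4 inflate it.

Until you have that check, write that normal results could run from around 40% to nearly 100%. Existing findings conflict, nobody has isolated why, and changing measurement conditions can alter the proportion substantially, so keep to one laboratory and kit.

Finally, schedule another sample once each dog has recovered, two to four weeks after discharge. Low admission free T4 cannot establish hypothyroidism.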